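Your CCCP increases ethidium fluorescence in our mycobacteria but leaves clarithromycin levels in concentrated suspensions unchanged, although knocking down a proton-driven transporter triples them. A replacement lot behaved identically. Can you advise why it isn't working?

Your CCCP is probably fine. A dose that raises ethidium can leave another drug unchanged, even with a proton-driven pump. Why is uncertain: substrates may differ in sensitivity to the gradient, or concentrated, lipid-rich cells may soak up CCCP.

1. Repeat the ethidium test at the clarithromycin assay's density, buffer and timing, omitting albumin, which binds CCCP. If the response disappears, dilute the cells or titrate CCCP from 25 to 200 µM, checking viability.
2. If it persists, CCCP may be reducing uptake too, since clarithromycin is a weak base. A fall in the knockdown with CCCP would support this.
3. Drug may escape during washing, so harvest quickly and cold.

To test efflux, compare knockdown and control clarithromycin levels live and after fixation (4% paraformaldehyde, one hour), which stops pumping. An increase only in live cells suggests efflux, while one in both suggests a leaky envelope. Include a known leaky strain as a control. Then complement with guide-resistant active and transport-inactive versions at similar expression. Only the active one should lower accumulation.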